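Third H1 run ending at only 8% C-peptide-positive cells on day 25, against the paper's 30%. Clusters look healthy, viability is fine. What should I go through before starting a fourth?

My best bet is weak progenitors, since healthy clusters can still be the wrong cells. Stain any saved samples, or run a small pilot, and fix the first checkpoint that fails:

- Endoderm should exceed 85% SOX17. If not, titrate seeding density and CHIR, and replace the activin.
- Stage 4 should exceed 40% PDX1/NKX6.1. If not, use fresh retinoic acid and LDN, and extend the stage by two days.
- Those double positives should be mostly negative for CDX2, an intestinal marker that may signal poor endocrine potential. If not, and you lack sustained BMP inhibition, pilot 50 ng/mL Noggin through stages 2 to 4, judging by C-peptide yield.
- If all pass, low chromogranin on day 25 suggests poor endocrine induction, so replace the ALK5 and gamma-secretase inhibitors and T3.

Start by staining leftover clusters for C-peptide, NKX6.1, glucagon and chromogranin, with a positive control to check the assay. Many C-peptide/glucagon double positives point back to stage 4. If everything passes, thaw an earlier, karyotyped vial and borrow working reagents.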